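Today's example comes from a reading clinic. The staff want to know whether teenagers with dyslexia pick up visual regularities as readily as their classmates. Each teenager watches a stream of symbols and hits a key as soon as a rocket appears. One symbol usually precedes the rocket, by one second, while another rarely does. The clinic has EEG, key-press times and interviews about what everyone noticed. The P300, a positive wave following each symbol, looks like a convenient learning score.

Most of us would subtract the average response to the weak predictor from that to the strong one. The trouble is that people who know a rule act on it only some of the time, and the larger P300 appears to accompany those prepared, fast trials. A cautious teenager could know everything and score zero.

Start by attaching a response time to every cue followed by a correctly detected rocket. Keep the reading groups apart, split early from late trials, and separate those who could state the rule from those who could not.

Next, measure mean parieto-occipital amplitude at 300–600 ms. Also measure the central contingent negative variation, which marks preparation, at 600–900 ms. Both windows close before the rocket arrives.

Now come the two comparisons that matter most. First, hold speed constant. Within each teenager, pair every weak-cue trial with an unused strong-cue trial of similar response time, taking the candidate nearest in time. Use tolerances of 5, 10 and 15 ms, and average strong minus weak amplitude.

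Second, hold the cue constant. Split each teenager's strong-cue trials into thirds by speed, pair the fastest third with the slowest, and average fast minus slow amplitude.

Set both beside the original difference, with confidence intervals that respect participant grouping, and search other windows with cluster-based permutation tests. If matching erases the effect and speed recreates it, you are looking at cue use, and should assess knowledge by interview or forced choice. Survival at every tolerance supports cue sensitivity beyond speed.

Finally, check that response times overlap, what imbalance remains and who supplies pairs, since matching favours those who ignore cues. Rerun without any cross-person pairs, and use unaware teenagers as an alertness control. Scarce pairs make individual scores shaky and can hide small signals, and sorting by speed cannot prove causation. Findings differ between laboratories, so check that this holds in your own population.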